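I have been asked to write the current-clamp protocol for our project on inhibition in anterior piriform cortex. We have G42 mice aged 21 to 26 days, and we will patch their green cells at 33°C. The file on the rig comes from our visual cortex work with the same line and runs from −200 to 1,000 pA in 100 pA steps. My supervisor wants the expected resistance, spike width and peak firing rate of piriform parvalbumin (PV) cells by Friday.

I could widen our visual cortex ranges, but that assumes green means the same cell type in both places. G42 labels a subset of interneurons, and in piriform that subset is sparse, deep and not fast-spiking. I should predict strongly adapting cells near 450 MΩ, with 1.0 ms spike half-widths and maximum rates around 70 Hz. Our old resistance would be about sevenfold too low.

Since ΔI = ΔV/R, each existing step would move them roughly 45 mV. I will use 5–10 pA increments for passive properties and 10 pA near rheobase, which I expect around 70 pA.

For the PV question itself, I need PV-Cre reporter mice. I will compare density and depth between the lines, patch both locally, and stain for PV. Neocortical green cells in the same slices will check my technique. Then I will z-score the intrinsic properties and apply Ward's clustering. If G42 cells separate, they cannot represent the class.

These expectations rest on limited juvenile data, so I will check them against our first recordings.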